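Fluorescent, non-infectious virus particles stripped of their envelope protein still cling to lactobacilli, probably by their sugars. Use them as your blank when measuring how well the bacteria capture that protein, and you subtract away real capture.

Now take a short piece of RNA sequence, published as neutral, that happens to suppress splicing at a nearby site. Compare real suppressors with it and they seem idle. In both cases, the yardstick has the property being measured.

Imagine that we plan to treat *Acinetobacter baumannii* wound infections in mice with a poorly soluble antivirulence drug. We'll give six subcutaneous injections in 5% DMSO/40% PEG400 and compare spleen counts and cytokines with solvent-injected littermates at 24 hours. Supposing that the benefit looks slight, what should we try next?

Before raising the dose, notice that our baseline animals are dosed too. If that helps them, the drug gets less credit. The solvent would be our clinging particle or suppressing sequence, and we might abandon something useful.

For *Acinetobacter*, that needs checking. We know that ordinary strengths of PEG400 inhibit *Pseudomonas aeruginosa*, and that this mixture can reduce organ counts and inflammation from a distant site. Matched controls can't restore what it hides. So run growth curves, and compare the mixture, saline and 10–20% w/v aqueous hydroxypropyl-β-cyclodextrin in infected mice. Choose a vehicle that behaves like saline, even if dissolving the drug takes more work, and retest with both controls.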